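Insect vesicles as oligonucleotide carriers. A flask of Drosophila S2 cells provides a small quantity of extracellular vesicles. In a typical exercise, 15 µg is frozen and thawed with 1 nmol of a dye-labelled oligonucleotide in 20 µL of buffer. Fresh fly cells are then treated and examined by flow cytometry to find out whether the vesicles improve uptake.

Apply all 20 µL directly to the cells. Although it seems tidier to ultracentrifuge away unbound oligonucleotide, so small a sample may lose virtually its entire signal and appear ineffective. Account for the free material with a vesicle-free well containing the same total input. In 250 µL, 1 nmol gives 4 µM in each well. Subtract this control's fluorescence from that of the vesicle-treated cells. The loss is not well documented across species, so anyone wishing to purify should first confirm recovery by measuring bead-captured fluorescence on both sides of the spin.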